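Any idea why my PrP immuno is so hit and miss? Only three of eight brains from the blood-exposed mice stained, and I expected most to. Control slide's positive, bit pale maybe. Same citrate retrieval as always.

Three of eight may be real, since blood transmits inefficiently, but the pale control makes me suspect weak staining is hiding sparse deposits.

Retrieval is likeliest, so make fresh citrate, check its pH and the temperature reached, and confirm every brain had the same fixation and any formic acid pretreatment your protocol specifies. Next, suspect tired antibody or detection reagents.

Run adjacent control sections with old and fresh buffer, then with fresh antibody and detection reagents. Restain all eight together using whatever restores the signal, including a weak positive and an uninfected brain.

If five remain negative, stain deeper levels, spleen and several levels of spinal cord, and request PMCA or RT-QuIC on frozen tissue. Intravenous vCJD blood can cause deposits confined to the cord, or disease without detectable abnormal PrP. Don't call them uninfected on staining alone, and keep any with unexplained neurological signs or vacuolation as suspected cases even if amplification is negative.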